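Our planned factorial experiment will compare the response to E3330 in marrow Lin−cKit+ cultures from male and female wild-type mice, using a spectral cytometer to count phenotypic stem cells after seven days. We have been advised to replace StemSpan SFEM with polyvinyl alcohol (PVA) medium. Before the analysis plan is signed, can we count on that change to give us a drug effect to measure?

Yes. In PVA, 5 µM E3330 lowers mouse phenotypic stem cell yield by about half over seven days. In SFEM it produces no detectable defect, even at higher doses, leaving nothing to compare between sexes. The benefit holds although its cause remains unsettled. We will titrate for minimal toxicity, maintain the inhibitor through feeds, and confirm with APX2009. The outcome for each mouse will be log(treated count / vehicle count), using absolute Lin−Sca-1+cKit+CD150+CD48− numbers, and we will compare that value between sexes. All groups will be cultured in PVA.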